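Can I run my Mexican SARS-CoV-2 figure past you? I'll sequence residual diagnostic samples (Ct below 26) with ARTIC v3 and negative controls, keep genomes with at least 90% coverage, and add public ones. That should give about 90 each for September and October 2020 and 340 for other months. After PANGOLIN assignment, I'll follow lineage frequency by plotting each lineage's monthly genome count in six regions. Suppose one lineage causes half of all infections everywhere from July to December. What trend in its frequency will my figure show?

An infection reaches this figure by being tested, leaving a residual sample with Ct below 26, being chosen for sequencing, reaching 90% coverage and receiving a lineage assignment. The Ct and coverage filters could remove one lineage preferentially if it had lower viral loads or mutations under ARTIC primers. However, one failed amplicon costs only about 1% of the genome, so this is unlikely to exclude many genomes or create a large trend.

The much larger effect comes from how many samples are sequenced. Each plotted count is the lineage's share multiplied by that month's total, and nothing in the plan divides the total back out. Taking 340 as the number for each other month, a constant 50% share gives about 170 genomes in July and August, 45 in September and October, and 170 in November and December, summed across regions.

Those genomes are then split six ways. In the sparse months, each region averages only 15, so even a correctly calculated proportion has a rough 95% margin of 25 percentage points either way. Uneven public submissions could add further regional peaks to the counts.

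The figure will therefore show an apparent fall of nearly three quarters in September and October, followed by an almost fourfold rebound, although the true frequency never changes. Plot each lineage's count divided by all genomes from that region and month, with denominators and binomial intervals shown, and pool sparse groups where needed. The lineage should then scatter around a flat 50%.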